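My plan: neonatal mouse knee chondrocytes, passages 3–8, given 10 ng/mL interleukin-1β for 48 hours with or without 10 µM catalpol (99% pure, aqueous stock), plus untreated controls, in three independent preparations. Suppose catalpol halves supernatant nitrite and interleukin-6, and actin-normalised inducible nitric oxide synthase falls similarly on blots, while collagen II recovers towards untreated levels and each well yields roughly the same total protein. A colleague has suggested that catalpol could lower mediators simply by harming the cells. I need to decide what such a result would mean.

This result would mean that catalpol dampens the interleukin-1β response in these chondrocytes and helps preserve collagen II. Harm to the cells would not be a credible explanation.

For cell loss to halve nitrite and interleukin-6, roughly half the cells would have to go, and total protein per well would fall noticeably. It stays about the same. Inducible nitric oxide synthase also falls relative to actin, so the cells that are present contain less enzyme, which fewer cells alone would not produce. The remaining possibility is that the cells stay attached but are too sick to make much protein. Collagen II argues against that, because it recovers while the inflammatory products fall, whereas general damage should push it further down.

If the three preparations agree, I will report that 10 µM catalpol roughly halves nitrite, interleukin-6 and inducible nitric oxide synthase in stimulated cultures over 48 hours and partly restores collagen II. I will show the protein yields alongside the blots to answer my colleague's question.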